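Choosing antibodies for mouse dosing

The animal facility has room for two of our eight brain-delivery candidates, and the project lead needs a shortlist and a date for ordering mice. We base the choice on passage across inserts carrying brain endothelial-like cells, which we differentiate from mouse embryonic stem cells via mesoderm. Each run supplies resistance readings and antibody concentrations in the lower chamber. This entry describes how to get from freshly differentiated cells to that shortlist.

1. Coat with collagen IV/fibronectin, because laminin-511 roughly halves resistance.
2. Feed daily, maintaining 10 µM retinoic acid, because tightening takes about a week. Low early readings are expected.
3. Track (resistance − blank) × area and assay on the plateau, around days 5–10, at 300 Ω·cm² or above. At the 48 hours used for human iPSC models, leakage can send the wrong antibodies forward.
4. Promise the shortlist only after that assay and its analysis. Verify the timing for your cells, since it rests on one line.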